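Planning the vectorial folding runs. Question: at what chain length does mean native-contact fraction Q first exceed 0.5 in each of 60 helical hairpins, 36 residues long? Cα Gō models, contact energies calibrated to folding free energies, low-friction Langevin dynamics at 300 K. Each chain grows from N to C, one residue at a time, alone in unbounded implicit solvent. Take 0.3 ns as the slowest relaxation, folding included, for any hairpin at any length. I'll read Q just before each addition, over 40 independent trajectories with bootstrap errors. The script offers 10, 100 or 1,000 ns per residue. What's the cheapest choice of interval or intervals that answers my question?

Growth rate matters in vectorial folding when residues arrive before the chain has finished responding to the previous ones. That is why I would normally scan intervals for a large domain with long-lived intermediates. My hairpins, though, relax in 0.3 ns at worst, so even 10 ns gives about 33 relaxation times. The disturbance from an addition decays by a factor of roughly e to the minus 33 before I read Q, leaving an equilibrium sample at that length.

Could something slower be hiding in the setup? Low friction makes energy exchange with the bath sluggish, and a newly placed bead may inject some strain. A hairpin might also dock its helices incorrectly for a while. But cooling and escape from misdocking are both relaxations, and my bound covers every hairpin at every length. With no tunnel, surface or neighbouring chain, nothing else supplies a longer timescale.

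Real translation takes tens of milliseconds or more per residue, which makes 1,000 ns tempting as the more realistic option. Yet coarse-grained time is only loosely physical, and once each length equilibrates, waiting longer cannot change its distribution. The crossing is then set by the calibrated contact energies and by how much of the second helix exists to pack against the first. All three intervals would estimate the same curve.

That leaves sampling noise. Near the midpoint, individual Q values might have a standard deviation of 0.25, giving a standard error around 0.04 across 40 trajectories. A shallow crossing could therefore be uncertain by a residue or so. However, I take one reading per trajectory per length whatever the interval, so slower growth buys no precision, and the bootstrap already reports that uncertainty.

I'll run 10 ns per residue alone for all 60 hairpins. That totals about 0.86 ms of simulation, against roughly 96 ms for the full scan, and given the stated relaxation bound I am very sure it answers the question.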